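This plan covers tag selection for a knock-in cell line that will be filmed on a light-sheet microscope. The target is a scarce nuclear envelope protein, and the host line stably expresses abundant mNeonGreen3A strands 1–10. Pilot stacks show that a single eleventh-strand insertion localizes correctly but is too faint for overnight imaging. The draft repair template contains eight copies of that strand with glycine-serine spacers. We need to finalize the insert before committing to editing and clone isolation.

The template will be finalized after a plasmid screen of redesigned arrays. Repeating the native strand adds little light, probably because hydrophobic contacts between copies block complementation. A genomic insertion would encode those same contacts.

Design. We will delete the terminal aspartate and both methionines from each repeat. The remaining 13 residues will receive one or two terminal aspartates to encourage repulsion, with position 12 either left as phenylalanine or changed to tyrosine. All candidates will retain their spacers and be fused to H2B.

Selection. Candidates will compete against the native design at eight copies, since good single-tag performance cannot establish good array performance. Each transcript will carry a reference fluorophore. In cells positive for a marker coexpressed with the large fragment, B will be the median split-to-reference ratio. We will report B(8)/B(1) and brightness relative to intact protein, which exposes gains inflated by weak single tags.

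Acceptance. The mechanism is predicted rather than demonstrated, and some edits may fail. We will adopt the brightest array that keeps its emission spectrum and shows no aggregates at high expression.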